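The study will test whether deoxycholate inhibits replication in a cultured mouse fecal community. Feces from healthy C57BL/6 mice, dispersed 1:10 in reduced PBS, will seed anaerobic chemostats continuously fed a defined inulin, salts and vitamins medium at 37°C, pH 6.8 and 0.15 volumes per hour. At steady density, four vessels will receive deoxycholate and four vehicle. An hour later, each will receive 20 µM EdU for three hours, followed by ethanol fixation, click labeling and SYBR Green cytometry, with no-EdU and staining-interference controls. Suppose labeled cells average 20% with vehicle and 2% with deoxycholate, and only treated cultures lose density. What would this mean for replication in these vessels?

Interpretation starts from what the vehicle vessels must be doing. At steady density, net growth equals dilution, 0.15 per hour, giving a doubling time of 4.6 hours. After three hours, only 64% of the starting population's worth of cells would remain without division, so new production accounts for at least 36%. Because both daughters inherit newly made DNA, uniform growth should label about 70% or more. A value of 20% is well short of either figure.

A dormant majority cannot readily explain the gap, since nondividing cells wash out unless continually replaced, and wall growth would have to be substantial to supply them. Nor is competing thymidine likely in this defined feed once the fecal material has cleared. The more plausible explanation is that EdU requires uptake and thymidine kinase activity, which vary widely among gut bacteria. Much of the replicating community is probably invisible to the assay, and the controls for background and staining interference would not reveal that.

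The fall to 2% therefore concerns the organisms able to label. They might have stopped replicating, lost nucleoside uptake through membrane damage, or lysed. Simple overgrowth by unlabeled organisms is too slow to shift proportions tenfold in four hours. However, selective damage to that visible minority could produce the whole result while other taxa continued replicating.

The density loss supplies independent evidence that net growth has fallen below dilution, but its size matters. Complete arrest would remove about 45% of cells over four hours, whereas arrest of one fifth would remove about 9%. Any loss beyond 45% would require destruction or removal of suspended cells, and smaller losses could also include lysis.

The result would mean that deoxycholate reduces net community growth and very probably arrests or damages the EdU-incorporating subset. It would not establish a tenfold inhibition of replication across the vessel. The one addition warranted is to compare absolute cell counts with the washout curve before assigning a community-wide magnitude.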